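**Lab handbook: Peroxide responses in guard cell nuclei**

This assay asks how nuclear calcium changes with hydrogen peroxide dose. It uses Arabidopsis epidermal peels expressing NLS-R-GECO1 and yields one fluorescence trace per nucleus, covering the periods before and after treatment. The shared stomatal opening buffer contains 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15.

1. Illuminate peels in complete buffer for three hours to open the stomata.
2. Record a five-minute baseline in buffer made without CaCl₂. The usual 20 µM drives nuclear fluctuations despite the potassium, adding false peaks and raising the baseline.
3. Add peroxide promptly in that same solution, because long withdrawal could weaken responses and restoring calcium adds another stimulus. If the response needs external calcium, compare against calcium restoration alone.
4. Validate beforehand with full-length vehicle recordings in both buffers, because support for this practice comes from one laboratory.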